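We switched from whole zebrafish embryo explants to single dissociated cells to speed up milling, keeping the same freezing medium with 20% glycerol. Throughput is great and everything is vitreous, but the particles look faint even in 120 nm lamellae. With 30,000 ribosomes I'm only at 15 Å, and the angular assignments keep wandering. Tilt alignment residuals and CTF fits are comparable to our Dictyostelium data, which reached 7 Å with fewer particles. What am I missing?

The 20% glycerol is my main suspect. It enters cells and raises the solvent density, reducing the contrast that particle alignment depends on, and it can also shrink cells and crowd the cytoplasm. Tilt alignment and CTF fitting use signal from much larger areas, so both can look good while individual ribosomes align poorly. Your explants may have needed that protection, but single cells probably need much less. Vitreous ice can't reveal an excess, so titrate down until vitrification starts to fail.

Next time, split one dissociation between isotonic medium alone, 10% dextran of about 40 kDa, 2.5%, 5% and 10% glycerol, and your current mix. Dextran stays outside the cells, so it largely preserves cytoplasmic contrast. Add any glycerol just before freezing. If you're plunging, back-blot well and choose small, isolated cells. Collect five to ten tomograms per condition at matched thickness, dose and defocus, compare ribosome visibility, and look for crystalline ice reflections in the tilts. Use the least additive that vitrifies reliably. How much resolution this alone will recover is uncertain, so check by refining equal numbers of old and new particles. If the cells are too large to vitrify, as early blastomeres may be, fall back on high-pressure freezing a waffle of cells in 20% dextran.

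The next possibility is false picks, which low contrast makes more likely. You can test this now by inspecting a few hundred and running 3D classification. Refine the best class using local searches from the template-matching angles, then refine the tilt series in M or RELION. A marked improvement with fewer particles means junk was contributing, while a clean set stuck near 15 Å points back to the medium.

Milling damage is worth considering if your faster workflow also changed the polishing, since it affects roughly 30 nm or more at each face. Compare equal numbers of central and surface particles, and if the central ones do much better, polish at 10 to 30 pA and aim nearer 150 nm.

I wouldn't collect more from the current grids until you've seen the glycerol comparison.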